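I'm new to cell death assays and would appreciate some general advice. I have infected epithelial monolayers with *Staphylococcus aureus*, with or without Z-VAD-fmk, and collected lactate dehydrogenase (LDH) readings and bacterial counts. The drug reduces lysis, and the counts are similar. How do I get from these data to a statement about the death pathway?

LDH escapes when membranes rupture, so inhibiting any enzyme that hastens rupture lowers the signal. Here that includes bacterial staphopain A, which promotes apoptosis-like death and is itself inhibited by Z-VAD-fmk. Bacteria invade and initially multiply normally without it, so your counts cannot rule this out.

Start by assaying purified staphopain A with a fluorogenic substrate at drug concentrations around yours, alongside vehicle, no-enzyme and E-64 controls. Then repeat your experiment with wild-type, protease-deficient and complemented bacteria, continuing until the slower-killing mutant gives measurable lysis. After removing matched uninfected backgrounds, express protection as 1 − (drug LDH / vehicle LDH).

Continued protection against the mutant reveals another target. Loss of protection leaves both direct inhibition and downstream caspases possible. Test the caspases by knockout, and use imaging to see whether they activate before rupture.

Direct inhibition has been shown only with purified enzyme, so caspases may yet matter. Meanwhile, report the reduction and its timing, name both possible targets, and leave the pathway unassigned.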